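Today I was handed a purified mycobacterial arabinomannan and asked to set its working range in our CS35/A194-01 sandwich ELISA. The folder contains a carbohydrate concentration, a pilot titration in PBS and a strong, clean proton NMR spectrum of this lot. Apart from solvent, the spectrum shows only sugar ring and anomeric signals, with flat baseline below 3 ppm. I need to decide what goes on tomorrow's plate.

I should first ask whether the antibodies can reach the arabinan ends. With native lipoarabinomannan, succinate and other esters probably cover many of them, and a mild base treatment can move saturation down by close to an order of magnitude. Succinate would show near 2.4–2.6 ppm, acetate near 2.1, and fatty acyl chains further upfield. This spectrum is empty in all those places. Base has nothing appreciable to remove, so I will use the stock directly.

I will center twelve twofold dilutions on the pilot midpoint and run them in triplicate, with PBS blanks. Antibody concentrations and incubation times can stay at our routine settings. If either end of the curve fails to flatten, I will extend the series.

Then I will fit a logistic curve and back-calculate each standard. The working range will be the span that meets our usual accuracy and precision criteria. If the response seems weak, I will check the stock concentration and reagents, since the spectrum gives me no reason to blame esters.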